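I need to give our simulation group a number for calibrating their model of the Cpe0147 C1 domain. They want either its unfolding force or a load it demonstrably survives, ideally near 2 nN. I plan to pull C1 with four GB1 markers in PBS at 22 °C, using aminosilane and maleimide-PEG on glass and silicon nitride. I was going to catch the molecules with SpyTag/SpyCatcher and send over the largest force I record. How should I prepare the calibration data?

Change the pickup before collecting anything. If C1 stays folded, your largest force tells the modellers when the tether broke, and a model tuned to unfold there would make the domain too weak.

For your system, bench experience is that covalent SpyTag/SpyCatcher pickup reaches a lower maximum than the reversible Fgβ/SdrG handle, which you can expect to exceed 2 nN. There is no established size for the shortfall, so you cannot correct for it afterward. The polyprotein and tip protein differ between the setups as well, and weak anchors are only one possible cause. Fortunately, you can choose the better setup without knowing why it is better.

1. Make the construct with Fgβ at its free end and couple SdrG to the cantilever. Keep your surface chemistry and buffer.
2. Collect a pilot at 1.6 μm/s and use it to set the force range. Tell the modellers that range before they commit to a target.
3. Retain only single tethers with four GB1 unfolding steps of about 18 nm each.
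4. For every retained trace, record the detachment force and whether C1 unfolded beforehand. Keep unfolding forces and detachment forces in separate columns.
5. Fit the slope of force against piezo displacement just before rupture, and multiply it by the retraction speed to get the loading rate. Faster pulling raises detachment forces, so the modellers need this alongside each force.
6. Report the event count, median and upper percentiles. The single largest value is a poor calibration target because it grows as you collect more traces.

Where C1 does not unfold, describe it as stable up to the forces those tethers reached, at the stated loading rates. Collect the data with the reversible handle, and have the simulation group treat those survived loads as lower bounds on the domain's strength.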